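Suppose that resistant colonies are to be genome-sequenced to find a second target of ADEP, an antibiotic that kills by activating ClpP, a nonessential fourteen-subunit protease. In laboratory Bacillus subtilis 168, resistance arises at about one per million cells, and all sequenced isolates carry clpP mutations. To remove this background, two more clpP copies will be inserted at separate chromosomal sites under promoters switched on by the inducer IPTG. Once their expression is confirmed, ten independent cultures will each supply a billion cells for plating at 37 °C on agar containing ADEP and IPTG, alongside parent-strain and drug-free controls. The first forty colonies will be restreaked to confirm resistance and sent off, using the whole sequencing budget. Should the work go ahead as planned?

Three copies of clpP look as though they should eliminate the background, since three independent knockouts at one in a million each would never appear among ten billion cells. But does resistance really need three hits? In the parent, a mutation changes every subunit. In the new strain, altered and normal subunits can assemble together. A null allele should be masked, but a stable, defective subunit might spoil the complexes it joins.

How much could that matter? With equal expression and random mixing, one mutant copy supplies a third of the subunits. The fraction of entirely normal complexes is then two thirds to the fourteenth power, about 0.3%. Not every defective subunit will disable its neighbours, but if just 1% of the original mutations acted this way, ten billion cells would yield around a hundred colonies, or more with three copies to mutate. That could fill all forty places, and restreaking would pass them because their resistance is real.

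Could induction fail instead? Losing expression of both added copies still leaves the native gene, so this route needs a second event and should be much rarer. Could siblings dominate? An early mutation can flood one culture, but ten independent cultures offer reasonable protection against every colony being the same clone.

Would a second-target mutant even survive? It would still contain abundant ClpP for ADEP to activate, so changing another target should not rescue it. The survivors must somehow escape ClpP killing, which favours interfering clpP alleles or reduced drug exposure. The parent and drug-free plates cannot distinguish those from the desired mutants.

I would not proceed as planned. There is a substantial risk of spending the budget rediscovering clpP, although I cannot predict the exact share. First test whether ADEP inhibits a clpP deletion strain at all, since that would give a second target something to explain. If the selection then goes ahead, check all three clpP copies by inexpensive targeted sequencing before committing any genomes.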